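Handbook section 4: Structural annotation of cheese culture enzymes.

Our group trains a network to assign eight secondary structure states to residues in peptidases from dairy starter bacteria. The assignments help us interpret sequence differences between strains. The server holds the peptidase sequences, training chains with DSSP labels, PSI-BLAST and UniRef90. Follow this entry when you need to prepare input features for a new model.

1. Run two rounds with `-num_iterations 2`. The customary third tends to lower accuracy when used alone, probably by adding relatives with different local structure.
2. Set `-save_each_pssm`, `-save_pssm_after_last_round` and `-out_ascii_pssm`, so that each round's hits yield a saved profile.
3. Concatenate both raw 20-column log-odds blocks with the one-hot sequence, because round 1 preserves information about the closest relatives.
4. Validate against single rounds, including round 3, with several seeds, because not every laboratory finds an advantage.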